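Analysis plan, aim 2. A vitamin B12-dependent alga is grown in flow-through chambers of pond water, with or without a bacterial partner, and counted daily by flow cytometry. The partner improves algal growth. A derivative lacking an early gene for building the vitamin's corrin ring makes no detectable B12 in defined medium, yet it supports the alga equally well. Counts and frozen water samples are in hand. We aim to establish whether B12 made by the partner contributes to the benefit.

The natural first analysis compares mutant with parent and dismisses B12 if they match. However, the mutant keeps its late enzymes and could finish B12 from cobinamide in the water. More chambers would only repeat that error. We will therefore proceed as follows.

1. We will delete the late gene cobS in frame in the same parent and compare all three strains in pond water. This is the primary comparison.
2. We will culture each strain with and without a noninhibitory dose of cobinamide, including solvent and cobinamide-only controls, and measure both B12 by LC-MS and support of algal growth.
3. We will complement cobS, compare bacterial abundance, and assay the water for both compounds.

If only the cobS deletion reduces the benefit, and feeding restores B12 in the early mutant but not the cobS mutant, we will infer probable use of external precursor. If neither deletion matters, the partner's B12 is probably dispensable here. Until then, we will report the early gene as dispensable and the vitamin's role as unresolved.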